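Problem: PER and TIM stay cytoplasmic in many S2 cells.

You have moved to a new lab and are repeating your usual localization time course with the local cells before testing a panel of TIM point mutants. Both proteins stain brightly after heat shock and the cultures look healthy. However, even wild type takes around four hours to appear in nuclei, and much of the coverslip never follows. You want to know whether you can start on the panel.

Possible cause: This subline may have too little importin α1, the receptor that admits TIM and its passenger PER. Running the panel now could make distinct mutants look identical. This explanation rests on few replicates and largely inferred importin levels, so diagnose it directly.

Diagnosis: Split a wild-type PER and TIM transfection, giving one half full-length importin α1 and the other empty vector. Also probe a lysate for endogenous importin α1. The deciding sign is earlier or more complete entry in the supplemented half.

Remedy: Transfect inducible PER, inducible TIM and an unvarying amount of constitutive importin α1. Pair each condition with an unsupplemented well, because abundant importin could compensate for a slightly defective mutant. Do not substitute a version missing the importin-β-binding domain, whose stronger grip on TIM comes with poorer import.

Wait about two days, then induce at 37°C for 30 minutes. Collect cells at zero, one, two, three, four, six and eight hours so that you catch early entry. Have someone unaware of the conditions score at least 100 cells for each, without pooling uniform and nuclear patterns. Judge mutants by both starting time and final level, all in the same subline.

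Verification: With importin present, expect PER alone to stay outside the nucleus and TIM alone to spread uniformly in up to half of cells. Disabling TIM's nuclear localization signal should stop both proteins. If a stock already imports well, you may skip the supplement. Knock down importin α1 in that stock and check that PER and TIM remain cytoplasmic while CLOCK is still nuclear.

Reporting: Attribute a lag that importin shortens partly to import capacity. Describe an untested lag as possibly due to low importin α1. Phosphorylation also controls entry, and long delays can occur despite efficient import. Because surplus importin appears to leave fly period unchanged, confirm any clock interpretation in pacemaker neurons.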